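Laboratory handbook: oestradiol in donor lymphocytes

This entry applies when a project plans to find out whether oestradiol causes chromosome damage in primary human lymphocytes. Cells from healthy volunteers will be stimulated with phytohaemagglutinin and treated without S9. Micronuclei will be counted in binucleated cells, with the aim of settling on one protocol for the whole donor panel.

The usual 4-hour and 23-hour exposures miss oestradiol in TK6 cells, where 48 hours gives micronuclei at 40 µM and above. Primary lymphocytes may or may not do likewise, so check the timing before committing the panel.

1. Divide each pilot donor's stimulated cells among three schedules of exposure plus recovery: 23 + 23, 48 + 23 and 23 + 48 hours. This is the essential step. Cells might need to divide with oestradiol present, or might merely need time to reveal earlier damage. The longer schedules share a harvest time, which separates these possibilities.

2. Include vehicle and 40, 50 and 60 µM oestradiol on every schedule. These doses cover the range active in TK6, and matched vehicles allow for culture age.

3. Wash out the treatment when exposure ends, and add cytochalasin B for the final 23 hours only. Every arm then has the same window for collecting divided cells. The TK6 amount is 4.5 µg/ml, so confirm that your concentration blocks cytokinesis in lymphocytes.

4. Count parallel cultures without cytochalasin B. Doublings equal log2(final count ÷ starting count), and relative population doubling is treated doublings as a percentage of vehicle doublings. Stay above about 50%, because heavy toxicity can itself produce micronuclei.

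5. Score coded slides and compare each arm with its own vehicle, so that neither expectation nor background drift decides the result.

6. Choose the protocol from the pattern, applying it to oestradiol only, since the pilot does not test other compounds. If nothing is positive, verify assay sensitivity before adopting any extra arm. If 23 + 23 is positive, keep the ordinary schedule. If only the two longer schedules are positive, simply harvest later. If 48 + 23 alone is positive, give the donor panel the 48-hour exposure.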